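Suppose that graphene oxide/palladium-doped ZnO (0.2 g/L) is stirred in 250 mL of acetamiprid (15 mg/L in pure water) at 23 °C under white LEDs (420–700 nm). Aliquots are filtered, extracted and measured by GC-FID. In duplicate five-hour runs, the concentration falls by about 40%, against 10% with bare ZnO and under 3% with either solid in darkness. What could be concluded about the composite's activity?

Consider what an acetamiprid molecule meets during those five hours. Most of the time it is dissolved in near-neutral water at 23 °C, where it barely hydrolyses, with visible photons passing by. Could the light break it down unaided? It would first have to absorb that light, but its main band lies near 245 nm and it is essentially transparent above 420 nm. Pure water supplies no sensitiser either. To explain your result, photolysis would need to remove some 30–40%, yet the same lamps remove only 10% with bare ZnO present. Even allowing for shading by the powder, direct photolysis should be negligible.

Every so often the molecule collides with a particle. It might stick to the graphene oxide and later be left on the filter, disappearing from your measurement while still intact. However, molecules in the dark runs meet the same solid, filter and extraction, and under 3% go missing. Illumination would have to increase that uptake more than tenfold, which is unlikely. Reaction with holes or short-lived oxygen radicals at the illuminated surface is a much better explanation. Once the aliquot is filtered, that chemistry stops, and surviving molecules should reach the GC in numbers that reflect the moment of sampling.

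You can conclude that the composite is an active visible-light photocatalyst for acetamiprid degradation and clearly outperforms bare ZnO at this loading. It removes about 6 mg/L against 1.5 mg/L, or four times as much in five hours. If the decay is first order, the rough rate constants are 0.10 and 0.02 per hour, about a fivefold difference. That describes loss of the parent compound by the composite as a whole. It does not establish mineralisation or detoxification, or apportion the gain between palladium and graphene oxide.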